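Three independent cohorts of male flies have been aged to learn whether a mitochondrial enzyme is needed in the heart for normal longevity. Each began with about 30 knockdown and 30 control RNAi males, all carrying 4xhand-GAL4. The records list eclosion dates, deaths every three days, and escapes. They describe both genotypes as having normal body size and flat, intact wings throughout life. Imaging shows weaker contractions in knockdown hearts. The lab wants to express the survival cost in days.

Compare the Kaplan–Meier medians of these flies as they are. The justification follows from how the deaths arise.

A control fly faces a background risk of death at each age. A knockdown fly faces that risk plus whatever the knockdown adds through the heart, the wings or other tissues. The gap between their survival curves reflects all these additions together.

The wing term matters when 4xhand-GAL4 drives Stim or Orai RNAi. Wings then blister or tear, probably because hand is expressed in wing hearts, and the apparent deficit can more than double. In that case, both genotypes need their wings removed on eclosion day, with tinC-GAL4 as a cross-check. Here the wings stayed flat and intact in both groups. There is no wing damage to add deaths, so there is no reason to repeat the work with clipped flies or scale down the answer.

The calculation therefore runs as usual.

1. Count each fly's age from its own eclosion, so that delayed emergence does not distort adult lifespan.
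2. For each genotype and cohort, let n be the number at risk at a check and d the number found dead. Censor escapees at the age they were lost.
3. The estimated chance of surviving that interval is 1 − d/n.
4. Reaching age t requires surviving every interval up to it, so S(t) is the product of those fractions.
5. Read the median as the first age at which S(t) falls to 0.5 or below.
6. Calculate deficit = control median − knockdown median for each cohort.
7. Report the three deficits with their mean and spread, and compare curves with a log-rank test stratified by cohort.

This gives the lifespan cost of the knockdown. The weak contractions are consistent with a cardiac cause, although, as with any driver, other tissues expressing it could contribute.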